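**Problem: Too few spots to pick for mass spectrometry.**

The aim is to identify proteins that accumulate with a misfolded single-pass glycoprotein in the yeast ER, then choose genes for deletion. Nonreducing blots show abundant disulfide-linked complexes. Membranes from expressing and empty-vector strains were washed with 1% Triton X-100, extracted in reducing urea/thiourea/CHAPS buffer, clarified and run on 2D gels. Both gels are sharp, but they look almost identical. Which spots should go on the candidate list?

**Action:** Repeat the preparation from fresh membranes without the detergent wash before choosing any candidates. Lyse without detergent, preclear at 800 × g for 5 minutes and collect membranes at 16,000 × g for 45 minutes at 4°C. Mix them directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then repeat the long spin at 20°C.

**Reason:** Triton can enlarge membrane-embedded aggregates until this buffer cannot dissolve them. The clarifying spin then removes the glycoprotein and potentially its partners, so matching gels do not show that partners are absent.

**Confirmation:** This behavior is documented only qualitatively, for very few proteins. Boil the final pellet in 4% SDS with DTT and immunoblot it beside an equal proportion of supernatant. Pick strain-specific spots once most of the target is in the supernatant and a 2D blot shows that it focuses.

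**Other losses:** Salt washes may strip large chaperones. Very basic partners may require non-equilibrium pH gradient electrophoresis.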